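Mutation rates near poorly capped yeast telomeres

Budding yeast carrying cdc13-707fs grows normally at 30°C, yet mutates faster as far as about 70 kb from the left telomere of chromosome V. The capping defect exposes long single-stranded DNA, where extra mutations arise through polymerase ζ (Rev3).

When placing a reporter or predicting its mutation rate, do not take healthy growth to mean that damage stays near the telomere. Assuming wild-type rates underestimates mutation roughly sevenfold near 30 kb, fourfold near 50 kb and twofold near 70 kb. Just beyond 90 kb, that assumption is right. The gradient is not established for other alleles, chromosome arms or temperatures.

To check your strain, compare mutation rates at native CAN1, 33 kb from the telomere, with wild type at your working temperature. If the rate rises, map the zone. If not, drop this gradient, but try a reporter nearer the telomere before ruling out resection. If you cannot test, treat rates within 90 kb as possibly raised.

Moving the reporter is a workable way to map the zone, though not proven better than physical assays.

1. In mutant and wild type, place the only copy of CAN1 at about 33, 50, 70 or beyond 90 kb. At 33 kb, put the only copy of ADE2 beside it to reveal arm loss. The inner sites lie beyond the essential PCM1 gene, so arm loss there is lethal.
2. Grow freshly thawed strains on YPD for five days at 23°C, then as single colonies for three days at 30°C, or your working temperature.
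3. Plate dilutions of at least twelve colonies per strain on YPD and on arginine drop-out medium with 60 mg/L canavanine and 4 mg/L adenine. Incubate at 23°C. With linked ADE2, count white resistant colonies as mutations and exclude red ones, which are arm losses.
4. Solve μ = f/ln(Nμ) for the rate μ, where f is mutant frequency and N is cells per colony. Compare medians with 95% confidence intervals. An increase that fades inward supports a telomeric source, while a flat one suggests a general mutator.
5. To confirm single-strand exposure, use strains whose only LYS2 lies at about 43 kb on this arm. Grow colonies overnight in YPD to 1–2 × 10^8 cells/ml, wash, and give 45 J/m² UV-C in water. Select on canavanine at 23°C and replica plate to lysine drop-out medium. Expect double mutants only in the capping mutant, out to about 70 kb. Sequencing should show changes at pyrimidines of the unresected strand. Separately, deleting REV3 should remove the spontaneous excess.

If you need an unaffected reporter, place it where your mutant's rate matches wild type, trying just beyond 90 kb first.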